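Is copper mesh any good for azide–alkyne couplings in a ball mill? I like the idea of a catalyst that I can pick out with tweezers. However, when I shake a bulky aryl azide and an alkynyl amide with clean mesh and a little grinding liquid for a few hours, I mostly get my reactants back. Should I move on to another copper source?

Dropping mesh now could mean rejecting a catalyst capable of several times that yield. Put in one equivalent of sodium ascorbate, odd as that seems with a metal, and allow 6–8 h at 30 Hz. Both the additive and the extra hours can matter greatly. First make sure your azide withstands heat and impact and carries no leftover sodium azide. The evidence is slim, so run an ascorbate-free jar alongside and follow both by NMR with an internal standard at 3, 6 and 8 h. Decide once conversion stops increasing.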